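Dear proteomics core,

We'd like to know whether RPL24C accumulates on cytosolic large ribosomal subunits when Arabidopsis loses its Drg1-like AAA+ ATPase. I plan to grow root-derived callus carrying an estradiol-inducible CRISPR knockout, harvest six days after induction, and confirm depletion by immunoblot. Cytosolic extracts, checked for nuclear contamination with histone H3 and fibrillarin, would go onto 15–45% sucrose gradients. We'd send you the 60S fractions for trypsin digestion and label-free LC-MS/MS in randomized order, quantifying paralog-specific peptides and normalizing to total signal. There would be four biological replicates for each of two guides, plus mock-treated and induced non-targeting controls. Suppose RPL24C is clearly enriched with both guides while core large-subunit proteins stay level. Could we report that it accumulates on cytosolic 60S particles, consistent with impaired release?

The first thing to weigh is where the extra RPL24C could come from. As the Rlp24-like member of the family, it should be abundant on nuclear pre-60S particles, so nuclear leakage could mimic cytosolic retention. Your histone H3 and fibrillarin checks cover chromatin and nucleolar material. They are less direct for nucleoplasmic particles, but leakage would have to be specific to the knockout while sparing both markers, which seems unlikely.

Confusion with RPL24A or RPL24B would also matter, since they occupy the same site on mature subunits. However, RPL24C is substantially diverged, and you are quantifying paralog-specific peptides. Normalizing to total signal could mislead if other material in the fraction changed greatly, such as plastid 50S subunits. Root-derived callus should carry relatively few of those, and any such distortion would shift the core large-subunit proteins too. With those level, enrichment means more RPL24C per large subunit in that fraction. Free RPL24C is far too small to sediment there by itself.

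Inducible editing will probably leave a mosaic callus, and existing ATPase takes time to disappear. You are confirming depletion by immunoblot, though, and unedited cells would tend to dilute the effect. Agreement between two guides makes an off-target explanation improbable, while the mock and induced non-targeting controls cover estradiol and Cas9 expression. Six days does allow secondary effects, and a steady-state measurement cannot show that the ATPase itself removes the protein. That would undermine a claim of direct mechanism, but your wording makes no such claim, and retention is exactly what losing a Drg1-like activity predicts.

I would go ahead as planned. Given the result you describe, I am fairly confident that the risk of a fractionation or quantification artifact is low, and you could report that RPL24C accumulates on cytosolic 60S particles, consistent with impaired release.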